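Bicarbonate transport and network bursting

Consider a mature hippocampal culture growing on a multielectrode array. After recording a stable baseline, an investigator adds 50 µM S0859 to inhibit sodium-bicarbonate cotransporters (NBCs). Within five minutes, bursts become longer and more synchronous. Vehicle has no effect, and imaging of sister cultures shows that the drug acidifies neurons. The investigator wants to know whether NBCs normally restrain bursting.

These observations cannot decide the matter. At this concentration, S0859 can abolish postsynaptic GABA-A responses while leaving glutamatergic currents intact, which would itself promote bursting. Acidification may simply accompany that disinhibition, and vehicle controls only for the solvent. Evidence for the block is limited to 50 µM in culture, so measure it under the conditions in use.

In tetrodotoxin, apply 30 µM isoguvacine focally before, during and after treatment. Record whole-cell currents at several voltages, with defined chloride and strong pH buffering, and fit I = g(V − E_GABA). Receptor inhibition lowers the conductance g, whereas altered anion gradients mainly move E_GABA. Compare the fraction blocked, 1 − g_drug/g_baseline, with vehicle rundown. If conductance falls, treat fresh arrays with gabazine titrated to an equal block. Similar bursting means that disinhibition could account for the finding.

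Next, delete or knock down the transporter and verify slower pH recovery. Attribute the bursting to NBCs only if a manipulation that preserves GABA-A conductance reproduces it. Meanwhile, describe a drug effect whose two possible causes remain unresolved.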